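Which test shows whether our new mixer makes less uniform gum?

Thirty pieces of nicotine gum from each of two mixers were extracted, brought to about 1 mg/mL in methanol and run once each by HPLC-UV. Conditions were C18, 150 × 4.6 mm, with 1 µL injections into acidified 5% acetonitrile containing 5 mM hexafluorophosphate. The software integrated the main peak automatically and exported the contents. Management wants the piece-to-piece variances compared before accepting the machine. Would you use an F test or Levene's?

Levene's is less sensitive to non-normal data, but first find out whose scatter you have. For independent errors, observed variance equals gum variance plus analytical variance, and your conditions put that last term in doubt.

When nicotine is retained by only 5 mM hexafluorophosphate, a single microliter of methanolic solution can warp its peak unpredictably, despite occupying under a thousandth of the column's liquid volume. An integrator may include a shoulder in one run and cut it off in the next. Neither test can tell that from poor mixing.

Inject your highest extract six times under the present conditions and stack the traces. Examine tailing, width and shoulders along with area. This behavior is only thinly documented, so that check matters on your own column.

If the shapes differ, move to 20 mM salt and prepare samples and standards in mobile phase. Where neither is allowed, halve the injection to 0.5 µL. Repeat the overlay, and once it is stable, reassay both sets in random order with duplicate injections to estimate injection noise. Then apply Levene's test to the piece means.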